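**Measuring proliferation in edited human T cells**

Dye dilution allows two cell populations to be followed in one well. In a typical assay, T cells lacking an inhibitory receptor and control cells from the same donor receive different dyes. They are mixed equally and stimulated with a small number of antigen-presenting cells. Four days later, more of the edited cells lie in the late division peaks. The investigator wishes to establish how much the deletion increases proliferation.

Edited cells may deprive their neighbors of stimulation, so the gap could largely reflect slower control cells. Prepare parallel control:control wells with the same reference preparation, dyes, ratio, density and stimulus. Score each population's highly divided fraction separately, and estimate two differences with confidence intervals across donors. Edited cells minus their control counterparts gives the edited cells' change under competition. Reference cells beside edited cells minus reference cells beside controls gives the neighbors' change. Merely subtracting the control wells' gap leaves these combined. Whether the neighbors shift must be measured in each system.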